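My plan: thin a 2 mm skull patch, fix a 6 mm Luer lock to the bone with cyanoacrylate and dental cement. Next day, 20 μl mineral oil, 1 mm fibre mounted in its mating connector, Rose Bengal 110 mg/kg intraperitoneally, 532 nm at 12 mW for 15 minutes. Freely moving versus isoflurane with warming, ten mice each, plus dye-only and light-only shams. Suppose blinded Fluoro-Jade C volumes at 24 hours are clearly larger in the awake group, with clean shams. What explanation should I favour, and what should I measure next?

Isoflurane is present in one group just as the clots are forming, and it is far from inert. It dilates cerebral vessels, lowers metabolic demand and dampens excitation and spreading depolarisations, all of which could limit an infarct. Warming makes hypothermia an unlikely cause of the difference.

Could movement instead have swept the light over more cortex in awake mice? The fibre would have to shift relative to the skull, and the cemented, locked connector holds it in the same geometry in both groups. Clean shams also show that neither the light nor the dye causes a lesion alone.

I'll therefore favour isoflurane reducing the lesion, though volumes cannot tell me whether it lessens the occlusion or protects the tissue. Next I'll map perfusion by laser speckle just after illumination and a few hours later, recording blood pressure, temperature and plasma Rose Bengal alongside. A smaller initial perfusion deficit under isoflurane would point to vascular effects or dye delivery, while equal deficits with smaller infarcts would favour neuroprotection.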